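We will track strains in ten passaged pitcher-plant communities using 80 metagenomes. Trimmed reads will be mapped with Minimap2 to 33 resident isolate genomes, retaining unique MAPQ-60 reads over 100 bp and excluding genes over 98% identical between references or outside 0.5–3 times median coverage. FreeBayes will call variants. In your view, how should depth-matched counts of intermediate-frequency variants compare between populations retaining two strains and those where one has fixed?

Reads from a related species can map to the wrong genome and create intermediate-frequency variants even in a clonal population. To erase the expected contrast, these false variants would have to rival the real differences between strains in number. That is unlikely here. Mapping against the resident isolates gives reads their proper destination, the MAPQ and identity filters remove ambiguous placements, and the coverage filter removes many repeats and genes attracting foreign reads. Residual errors should form a modest background in both kinds of population.

Populations retaining two strains at appreciable frequencies should therefore have many more intermediate-frequency variants at matched depth. Each site distinguishing the strains is polymorphic, with allele frequencies clustering around the two strain proportions. As a rough illustration, 0.1% divergence across 4 Mb supplies about 4,000 such sites before filtering.

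Once one strain fixes, those sites move to frequencies near zero or one. The population may still differ from its reference at many positions, but only a few new mutations and residual errors should remain at intermediate frequency.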